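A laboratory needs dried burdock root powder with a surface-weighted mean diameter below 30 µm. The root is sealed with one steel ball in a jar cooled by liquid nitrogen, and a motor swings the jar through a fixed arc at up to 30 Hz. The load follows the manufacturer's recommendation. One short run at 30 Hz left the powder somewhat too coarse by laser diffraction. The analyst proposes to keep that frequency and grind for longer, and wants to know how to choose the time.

The program follows from how the particles are broken and measured.

1. Breakage accumulates through collisions. At frequency f and grinding time t, their number is roughly proportional to f × t.

2. More collisions per second help predictably only if each stays at least as strong. That can fail in a mill whose impactor is pulled back and forth by magnetic coils. There, an intermediate rate can give the finest powder, possibly because the field reverses before the stroke finishes, so rates must be compared before times.

3. This jar, however, is carried through a fixed arc by a motor. There is no reversing field, and the jar completes its travel at every setting. For amplitude A, its peak speed is about 2πfA, so the energy of a ball of mass m scales roughly as m(fA)². Raising the frequency makes collisions both harder and more frequent. The analyst is right to keep 30 Hz, provided the jar and ball are rated for it.

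4. Progress shows up as new surface. A sphere of diameter d has a surface-to-volume ratio of 6/d, so a powder with volume fractions vᵢ at diameters dᵢ has a ratio of 6Σ(vᵢ/dᵢ). The single diameter with that same ratio is D[3,2] = 1/Σ(vᵢ/dᵢ), which is the value to compare with the target.

5. Small particles are harder to break, so this diameter should fall quickly and then level off. Mill equal, fully precooled loads at 30 Hz for two, three and four times the original duration, with cooling pauses between bursts.

6. Calculate D[3,2] for each load, and inspect D90, the diameter below which 90% of the volume lies, for surviving coarse fibers.

7. Adopt the shortest time that falls comfortably below 30 µm, and confirm it on fresh loads.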